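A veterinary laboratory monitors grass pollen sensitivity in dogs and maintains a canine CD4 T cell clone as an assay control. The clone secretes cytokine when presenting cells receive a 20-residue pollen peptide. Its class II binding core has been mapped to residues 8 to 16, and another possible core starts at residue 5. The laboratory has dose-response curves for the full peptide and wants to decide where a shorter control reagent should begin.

Suppose productive complexes form in proportion to dose, C = a × dose, and the response above baseline saturates as C / (K + C). Substitution gives

response = baseline + (maximum − baseline) × dose / (EC50 + dose), with EC50 = K/a.

Trimming can raise a by removing a competing register, or lower it by removing flanking residues that support the recognized one. The conserved backbone contacts extend two residues before the core, yet native residues beyond them can contribute severalfold, possibly by stabilizing binding. Starting at residue 6 can therefore lose more than it gains, and can also lower the maximum.

Start instead at 8 − 4 = 4, leaving flank and core native and retaining residue 5. Titrate the parent together with peptides starting at 4, 5 and 6, with identical C-termini and terminal chemistry. Add the residue-4 version with glycines at 4 and 5, which supplies length without the side chains. Accept shortening only when fitted EC50 and maximum both hold across repeats. This default comes mainly from one mouse epitope, so the canine curves must confirm it.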